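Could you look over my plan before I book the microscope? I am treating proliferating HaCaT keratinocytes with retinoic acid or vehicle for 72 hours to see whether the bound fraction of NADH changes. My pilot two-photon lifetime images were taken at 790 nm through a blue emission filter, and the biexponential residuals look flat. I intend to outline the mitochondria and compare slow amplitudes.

Move your excitation to 720–750 nm, and collect at 450–470 nm. From about 780 nm, keratin contributes much more of the blue signal, and its roughly 1.5 ns decay passes for bound NADH without disturbing your residuals. Your mitochondrial outlines will contain it too.

Spend the first session stepping from 725 to 810 nm with NADH, keratin and mixed solutions, then HaCaT cells and fibroblasts. If HaCaT lifetimes approach 1.5 ns while fibroblast lifetimes hold steady, suspect keratin and settle below the upturn.

For the experiment itself, include the instrument response in your biexponential fit and compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Label any bound fraction as apparent, because some keratin signal remains.

Retinoic acid can alter keratin expression, which could imitate a metabolic response, so blot both groups. If you can, also image a keratin 14 knockdown against non-targeting siRNA. A shortened τm would flag interference, but it cannot give you a correction, since knockdown may itself disturb metabolism.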